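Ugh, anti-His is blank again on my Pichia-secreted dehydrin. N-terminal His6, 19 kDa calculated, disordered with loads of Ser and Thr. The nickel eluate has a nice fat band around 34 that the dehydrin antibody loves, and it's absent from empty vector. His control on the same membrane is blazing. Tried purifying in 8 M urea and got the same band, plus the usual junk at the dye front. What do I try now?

My bet is that your dehydrin has lost its tag, and possibly much more. Yeast proteases can cut after exposed lysines and arginines, and disorder and O-mannosylation can take even a fragment well under 19 kDa to an apparent 34. Many dehydrins are histidine-rich enough to bind nickel unaided, even in urea, so purification doesn't prove the tag is there.

1. Send the band on PVDF for about ten cycles of Edman sequencing to see where it starts, allowing for mixed starts. That dye-front junk may hold the tagged piece, so resolve it on a Tricine gel, stain one lane and transfer another briefly to 0.2 micron PVDF for anti-His.
2. Nearby O-glycans could be masking an intact tag. Treat some eluate with jack bean alpha-mannosidase and blot with both antibodies, including an enzyme-only lane. Recovered His signal points to masking, while a shift alone supports mannosylation without establishing length. PNGase F won't remove these sugars.
3. Your antibody may dislike the tag's context. Check the datasheet today, because some recognise only C-terminal His tags, and try another clone or a nickel-NTA HRP conjugate, remembering that the latter may also see native histidines.

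Harvesting earlier and inducing at 20 to 25 °C with 1% casamino acids may reduce clipping. If you need the tag, move it to the C-terminus, though you may then just be detecting the same fragment.

If a possible fragment will do, drop the urea, keep using nickel and follow it with the dehydrin antibody. For functional work, confirm both ends by Edman plus peptide mapping or a C-terminal tag, since glycans confound intact mass. Switch to E. coli if it's truncated or heavily glycosylated, since either could change its behaviour.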